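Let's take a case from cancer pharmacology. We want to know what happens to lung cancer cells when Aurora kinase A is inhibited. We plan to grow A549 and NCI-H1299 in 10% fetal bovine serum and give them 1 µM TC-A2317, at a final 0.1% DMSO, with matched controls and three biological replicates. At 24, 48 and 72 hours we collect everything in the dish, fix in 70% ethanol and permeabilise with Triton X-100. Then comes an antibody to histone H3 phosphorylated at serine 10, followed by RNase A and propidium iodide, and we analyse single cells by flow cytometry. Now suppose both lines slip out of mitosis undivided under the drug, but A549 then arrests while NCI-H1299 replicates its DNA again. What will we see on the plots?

Let's draw DNA content along the bottom and phospho-H3 up the side, calling each line's own G1 peak 2N. Controls give a large 2N cluster, an S-phase bridge and a 4N cluster, with a few percent of cells high above 4N in mitosis. A cell that slips keeps its 4N DNA but loses the phosphorylation, so it drops straight down.

Now we ask what else our steps do. Could three days of DMSO change cycling or kill cells? At 0.1% these lines generally tolerate it well, with appreciable effects usually needing several times more, and the matched controls share the exposure. It won't produce wholesale tetraploidy. Collecting everything retains loose mitotic cells, ethanol and Triton preserve this chromatin-bound epitope, and RNase removes RNA that would otherwise bind propidium iodide.

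Could the inhibitor erase our marker? Serine 10 is mainly phosphorylated by Aurora B, so some cross-inhibition at 1 µM might dim mitotic cells. That would affect the mitotic count, but not the DNA contents that distinguish our two outcomes. Finally, our singlet gate must accommodate large or multinucleate cells. Pulse width against area generally separates these from clumps well enough, provided we draw the gate with treated cells in view and keep 8N and 16N on scale.

So we should see the lines diverge. At 24 hours, both lose 2N cells and accumulate at 4N, possibly with extra phospho-H3-positive cells still delayed in mitosis. By 48 to 72 hours, A549 sits mainly at 4N, phospho-H3-negative, with little S phase or 8N. Those are tetraploid G1 cells, although this stain alone cannot distinguish them from G2. NCI-H1299 instead spreads from 4N into a growing 8N population, perhaps reaching 16N, with phospho-H3-positive cells at 8N if it enters mitosis again. Any dying cells will add some signal below the main peaks.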